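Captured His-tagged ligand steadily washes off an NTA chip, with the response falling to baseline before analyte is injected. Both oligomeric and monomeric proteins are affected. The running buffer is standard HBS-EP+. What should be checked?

Check the EDTA in your running buffer first. Standard HBS-EP+ contains 3 mM EDTA, which strips nickel from NTA and takes the ligand with it. That would explain why even oligomers, whose multiple tags normally hold well, wash off completely.

Switch to HBS-P+ (10 mM HEPES, 150 mM NaCl, 0.05% P20, pH 7.4), optionally with 50 µM EDTA to scavenge stray metals. Prime the system thoroughly and remake both ligand and analyte dilutions in the new buffer. The chip should be undamaged. Condition it with 350 mM EDTA for one minute, wash well, load 0.5 mM NiCl2 for one minute, and capture ligand at about 10 to 100 nM and 5 to 10 µL/min. Nickel loading should give a small, stable rise of a few tens of RU. If the ligand then holds through ten minutes of buffer flow, you have your answer.

If some loss remains, check these in order:

- The surface may be overloaded. His tags stay captured partly by rebinding to free nickel sites, so try 100 to 300 RU and see whether the fractional loss falls.
- A single His6 tag may be too weak. Suspect this if the oligomers now hold but the monomers drift. A His10 or double His6 tag usually helps.
- The samples may carry imidazole, EDTA or DTT. This tends to show as poor capture or loss during particular injections, and desalting into running buffer fixes it.

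If the baseline is still too unstable for kinetics, use capture coupling. Load nickel, activate with EDC/NHS, inject the ligand in amine-free buffer, block with ethanolamine and remove the nickel with EDTA. The ligand is then permanently attached, so the analyte must dissociate unaided or with a tolerable regeneration. If your proteins need millimolar EDTA, use an anti-His antibody on a CM5 chip instead.

Before the full run, inject your highest analyte concentration over nickel without ligand, since some untagged proteins bind the metal directly.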